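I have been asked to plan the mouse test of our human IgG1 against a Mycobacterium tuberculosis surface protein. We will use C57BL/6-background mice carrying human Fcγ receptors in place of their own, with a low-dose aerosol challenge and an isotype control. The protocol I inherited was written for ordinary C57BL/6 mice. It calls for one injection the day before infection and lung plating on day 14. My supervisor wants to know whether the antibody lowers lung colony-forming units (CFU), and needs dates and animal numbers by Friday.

The usual move would be to keep day 14, since the background is the same and Fcγ receptors seem irrelevant before specific IgG appears. But untreated humanized mice can carry fewer lung bacteria than wild-type mice at two weeks, catching up by about four. Nobody knows why. If my controls are low, a good antibody may have little room to show an effect.

So I will ask for a baseline first. I need untreated mice of both strains from one aerosol run, with seven or eight per strain at each of two, three and four weeks. I will take the earliest time when humanized counts approach wild-type counts and sit well above the detection limit. If we can pay for only one harvest, I will book day 21.

The antibody then has to last longer, so I will give 50 μg intraperitoneally on day −1 and again on day 10, treating the isotype group identically. Will the mice react against human IgG? Those titers tend to rise only at four to five weeks, so that is a poor reason to finish sooner.

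For 80% power, I need about 16 × (SD/difference)² mice per group, both in log10 CFU, with the SD taken from humanized animals. If it were 0.4 and I wanted to detect 0.5, that would round up to 11. I should not count on a tenfold drop, because many antibodies may do much less. I can balance the sexes within groups.

At harvest, I will confirm that controls were high enough for my target reduction to be measurable, and compare anti-human titers with a baseline bleed. Lungs stay primary. Spleens may still yield no colonies, and I will treat those values as left-censored in a Tobit model.

Day 21 is only a supported default. The evidence comes from one laboratory using Erdman, and colony effects remain possible, which makes our own baseline worth requesting.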